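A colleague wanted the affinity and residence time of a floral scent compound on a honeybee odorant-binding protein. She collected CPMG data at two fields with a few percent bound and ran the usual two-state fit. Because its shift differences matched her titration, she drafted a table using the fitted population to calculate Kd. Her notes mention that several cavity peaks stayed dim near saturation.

Matching shifts do not validate that population. The dim peaks suggest exchange within the complex, which raises bound R2 and makes an equal-R2 fit overestimate Kd, potentially tenfold. She should use the titration Kd to fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total site and ligand concentrations and S = P + L + Kd. She should then refit with independent free and bound R2 values and report koff = (1 − pB)kex from both models. Evidence across proteins is sparse, so she should confirm that high bound R2 values coincide with the dim peaks.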